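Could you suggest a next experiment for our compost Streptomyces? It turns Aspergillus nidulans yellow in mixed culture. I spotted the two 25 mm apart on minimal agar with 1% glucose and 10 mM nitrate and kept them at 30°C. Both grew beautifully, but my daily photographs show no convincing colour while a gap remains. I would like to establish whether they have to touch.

Those plates cannot settle it. Even minimal agar produces dense mycelium that shows little response, possibly because the dose per cell is too low.

Make agar containing just 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Punch two 15 mm holes, filling one with your minimal agar for Aspergillus and the other with M79 agar for Streptomyces. Inoculate these plugs, vary their spacing between plates, and include the fungus alone. Over about seven days, look for yellowing of the sparse outgrowth facing the bacterium. Colour before contact points to a diffusible signal.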